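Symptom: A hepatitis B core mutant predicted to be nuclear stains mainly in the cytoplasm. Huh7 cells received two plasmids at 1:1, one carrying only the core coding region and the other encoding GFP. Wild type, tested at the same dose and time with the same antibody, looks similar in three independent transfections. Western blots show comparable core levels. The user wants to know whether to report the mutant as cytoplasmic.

Polymerase supplied from another plasmid can retain core in the cytoplasm, which is why complementation for imaging starts below a 1:5 polymerase-to-core mass ratio. Here, however, the second plasmid encodes GFP, and neither plasmid makes polymerase. That source of bias is absent, so the 1:1 mixture needs no adjustment. The matched wild type and comparable expression support the ordinary reading. Score the coded slides as usual, and report that the mutant is mainly cytoplasmic, like wild type, at the dose and time tested.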